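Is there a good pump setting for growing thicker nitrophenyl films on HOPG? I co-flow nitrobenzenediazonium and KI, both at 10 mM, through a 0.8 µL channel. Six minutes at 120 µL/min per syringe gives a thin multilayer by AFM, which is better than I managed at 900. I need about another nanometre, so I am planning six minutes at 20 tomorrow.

Keep 120 for now and run for longer. Your residence time is 0.8 µL divided by 240 µL/min, or 0.2 seconds, which is around where growth tends to be strongest. Tomorrow's plan would stretch it to 1.2 seconds and could take you back to a single layer. Slower streams mix better, but they also retain more iodine, a byproduct thought to capture the radicals before they attach.

Nobody has pinned down the exact optimum, so check yours with six-minute runs at 60 and 240 µL/min per syringe. Scratch to bare HOPG and measure at identical coordinates, because height varies along the channel and drops on the iodide side. Use AFM for this comparison, as D/G does not follow multilayer growth.

Then take whichever flow gives the tallest step and try one and two hours. That keeps the favourable solution composition while feeding the surface more radicals. Be patient, because your extra nanometre will take far longer than the first one did.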